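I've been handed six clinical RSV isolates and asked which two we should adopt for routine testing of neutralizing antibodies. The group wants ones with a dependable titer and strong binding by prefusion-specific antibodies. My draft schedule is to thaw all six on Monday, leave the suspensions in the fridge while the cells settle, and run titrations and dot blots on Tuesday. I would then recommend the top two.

I should move the thaw to Tuesday, right before the assays. Many clinical isolates lose infectivity in the cold, to different degrees, so my draft could rank them by tolerance of the fridge. In a sensitive isolate, a day in suspension at 4 °C wipes out essentially all infectivity and over half of the prefusion signal while total F holds steady. The prefusion loss is established in one subgroup B isolate, so I'll treat it as unknown for these six.

Routine testing will sometimes involve a wait, so I also need a handling rule for whichever pair I choose.

1. On Monday, I'll seed cells and place one spare aliquot of each isolate at 4 °C and another at 20 °C, in our assay medium.
2. On Tuesday, I'll thaw the untreated aliquots and spot 2 µL of every sample in triplicate on two nitrocellulose membranes.
3. Once they dry, I'll block in 4% skim milk for 1 hour at room temperature and rinse in 1% milk.
4. I'll probe one with AM22 at 1:500 for prefusion F and the other with palivizumab at 1:1000 for total F, then apply HRP anti-human IgG at 1:5000 and develop by chemiluminescence.
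5. I'll calculate AM22/(AM22 + palivizumab), dividing each held sample's value by that of the same isolate untreated.
6. I'll titrate everything, since virus that no longer infects can still give substantial AM22 signal.

I expect the refrigerated titers to vary, with sensitive isolates doing better at 20 °C. Those get 20 °C as their holding temperature. Any that stay near baseline in the fridge can go there, and any that decline at both temperatures need a shorter wait.

I'll choose the two isolates from Tuesday's freshly thawed readings and hand each over with its holding rule.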